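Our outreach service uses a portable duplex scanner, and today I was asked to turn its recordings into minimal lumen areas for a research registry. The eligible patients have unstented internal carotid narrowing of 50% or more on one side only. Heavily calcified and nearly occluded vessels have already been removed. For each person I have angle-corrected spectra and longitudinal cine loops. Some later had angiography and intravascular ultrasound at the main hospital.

The measurement I am missing is how far each narrowing extends. Whichever scanner records the jet, a long carotid lesion tends to give a higher velocity than a short one of equal area, even though viscous drag suggests otherwise. A simple velocity lookup would assign our long plaques too little lumen.

Here is my order of work.

1. I will take the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV) from the spectra, in m/s.

2. I will freeze the loops in diastole and measure the narrowing from end to end, in millimetres, wherever it appears longest. That is L. Duplex length is an unvalidated stand-in for angiographic length, so a colleague must measure independently to see whether we agree.

3. I will compute area in mm² as both 0.31 × L/(PSV − 2.02) and 0.12 × L/(EDV − 0.63), returning to the recordings when they clearly conflict. At a PSV of 2.9, an 11 mm lesion comes out near 4 mm² and a 21 mm lesion near 7 mm². A lookup would call them identical.

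4. I will leave an estimate blank if its denominator is zero or negative, probably in at least one lesion in four, and distrust it if the denominator is tiny. Anything exceeding the normal distal lumen gets discarded. Lesions below about 7 mm get a flag because length has no demonstrated effect there.

5. Support for this relationship varies between centres, so I will test it in our hospital patients. Area will come from intravascular ultrasound and length from angiography, since the probe slides with each heartbeat. After refitting velocity against length divided by area and revisiting the cutoff, I will use reserved patients to see whether it beats velocity alone and removes any trend of error with length.

The registry will label these as rough values, insufficient by themselves for choosing treatment.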